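Why would a pooled lung reference show unusually slow decline in old age? Probably because ancestry groups with larger lungs make up more of its oldest data, so the curve follows a changing membership along with ageing.

I also read about blood-separating strips. Plasma nearest the red cells gives more protein, for reasons nobody knows, so shifting the cut shifts the estimate. In both cases, the portion examined changes and the whole gets the credit.

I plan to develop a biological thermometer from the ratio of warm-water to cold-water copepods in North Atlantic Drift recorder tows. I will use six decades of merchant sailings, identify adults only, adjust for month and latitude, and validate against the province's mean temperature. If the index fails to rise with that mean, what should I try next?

My index has changeable coverage, while its benchmark has fixed coverage. Such series can part company simply because one acquires different members. The routes are my ancestry mix, or my cut, and ocean temperature is the gradient. More cold-water tows in later years would flatten a perfectly good index, and I might abandon it.

Drift recorder locations actually cool while the province warms, even adjusted for latitude and month, probably through route movement. So before changing species, I will fit month, centred latitude and year to one gridded product, for the sampled cells and months and for the complete province. If the slopes and intervals disagree, I will validate against the sampled temperatures, and claim a thermometer for those locations only.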